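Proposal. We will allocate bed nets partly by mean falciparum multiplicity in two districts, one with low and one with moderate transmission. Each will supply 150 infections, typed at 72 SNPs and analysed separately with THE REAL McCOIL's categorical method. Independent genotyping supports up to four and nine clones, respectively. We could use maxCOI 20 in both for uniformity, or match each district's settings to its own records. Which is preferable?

Review. A shared limit sounds even-handed, but it leaves a different amount of implausible territory open in each population. Where a model can wander into that territory, identical settings need not produce identical bias.

The low-transmission district has sixteen unsupported values available. Under such conditions, simulated single-clone samples with no heterozygous calls sometimes receive estimates close to the cap, especially if they have many missing or minor-allele calls. Imprecise allele frequencies may play a part, although the cause has not been isolated. A few such samples would raise that district's mean, and could narrow the apparent gap and divert nets from where they are needed more.

I recommend the second option. Standardise the rule, which is to use the highest multiplicity credibly supported by independent local genotyping, and let the number differ. That gives maxCOI values of 4 and 9, with M0 inside each. The support for this comes from simulations in which the true maximum was known, and your records could understate it. Therefore rerun both districts under other caps and starting values, comparing individual samples as well as the gap. Treat jumps in homozygous samples as artifacts, but lift a district's cap if samples reaching it have the heterozygosity of more complex infections.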